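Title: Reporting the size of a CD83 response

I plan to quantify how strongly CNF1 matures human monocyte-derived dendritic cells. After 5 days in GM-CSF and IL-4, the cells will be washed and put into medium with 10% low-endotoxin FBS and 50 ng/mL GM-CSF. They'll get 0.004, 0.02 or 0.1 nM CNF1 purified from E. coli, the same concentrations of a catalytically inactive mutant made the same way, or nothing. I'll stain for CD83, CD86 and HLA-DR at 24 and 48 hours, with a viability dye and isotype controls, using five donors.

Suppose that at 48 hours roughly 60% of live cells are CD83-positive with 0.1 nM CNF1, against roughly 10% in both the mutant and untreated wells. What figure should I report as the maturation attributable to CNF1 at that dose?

We have 60% with active CNF1 and 10% without it, so let's see whether anything else could own that gap. Endotoxin is the obvious candidate, because the protein comes from E. coli and these cells are very sensitive to it. But 0.1 nM is only about 11 ng/mL of protein, and the mutant, prepared the same way, adds nothing above untreated cells. For contamination to explain the gap, the active preparation would have to be far dirtier than its counterpart. That is possible, but nothing here suggests it.

Next we ask whether CNF1-treated cells still suit flow cytometry, which assumes single cells recovered representatively. CNF1 activates Rho GTPases and can make cells spread, enlarge and become multinucleate. However, multinucleation mainly affects dividing cells, and these dendritic cells barely divide. Extra adherence could shift recovery somewhat, so we harvest the attached cells too. To turn 10% into 60% by selection alone, we would need to lose over 90% of the negative cells while keeping every positive one, which is implausible without conspicuous cell loss. The isotypes also cover increased background staining.

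So we report about 50 percentage points more CD83-positive live cells at 0.1 nM and 48 hours, attributable to catalytically active CNF1. We calculate it as the mean of the five within-donor differences from the mutant, and show the underlying 60% and 10%, with CD86 and HLA-DR as supporting evidence of phenotypic maturation.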